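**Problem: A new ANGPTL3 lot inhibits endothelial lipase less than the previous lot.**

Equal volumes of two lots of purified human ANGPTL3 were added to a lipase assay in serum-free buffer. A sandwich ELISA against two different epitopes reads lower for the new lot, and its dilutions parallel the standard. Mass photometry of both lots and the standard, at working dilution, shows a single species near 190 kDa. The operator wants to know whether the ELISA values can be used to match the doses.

**Assessment:** A two-epitope ELISA overstates inhibitory ANGPTL3 when the sample contains monomers, which it counts along with active trimers. That is a concern in human serum, where full-length monomer appears to predominate, and it calls for an assay with the same monoclonal on both sides.

Here, the single species near 190 kDa shows that both lots and the standard are intact trimer. No serum is present to contribute monomer. Total ANGPTL3 therefore equals trimeric ANGPTL3, and the existing ELISA is suitable.

**Action:**

1. Measure both lots on one plate, using dilutions within the standard range.
2. Correct for dilution, then divide ng/mL by 190 to obtain nM trimer.
3. Adjust the volumes to deliver equal concentrations, keeping the final buffer composition constant.
4. Run both inhibition curves side by side with one lipase preparation.

If the curves overlap, the new lot was simply more dilute, and its label should be updated. If they remain apart, examine storage history, buffer differences and pipetting before rejecting the lot.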